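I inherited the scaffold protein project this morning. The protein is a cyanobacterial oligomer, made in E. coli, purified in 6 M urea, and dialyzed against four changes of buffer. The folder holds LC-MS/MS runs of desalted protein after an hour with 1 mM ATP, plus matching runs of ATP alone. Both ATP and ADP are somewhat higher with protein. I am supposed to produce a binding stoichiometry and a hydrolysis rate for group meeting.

Every protein sample in this folder was given ATP, so I cannot tell what the protein held beforehand. I would like to trust the urea, but E. coli ATP and ADP can come through both that and dialysis. The ATP-only runs would miss them. There is little evidence on how general this is, and I expect only traces, but traces could explain a small excess.

My priority is therefore to extract untreated protein, now and after every purification. Next I'll run replicates of that batch with and without ATP, beside ATP alone and buffer. I'll pull unseparated aliquots at the start and through the hour, desalt what remains identically, measure protein recovery, and extract into 80% methanol with labeled internal standards.

I need a calibration matrix that tests clean. If the old curve used scaffold extract, its intercept contains the very background I want, and I must read it as standard addition. I'll also inject solvent before the ATP-free samples and check that ADP elutes clear of ATP, which fragments in the source.

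For each nucleotide, my total is the moles with protein and ATP minus ATP alone, divided by that sample's recovered monomer. My baseline is protein alone minus buffer, divided by its own monomer. The slide gets both, plus their difference, which I'll call additional binding only if it clears replicate uncertainty. A trivial baseline lets me drop the correction. A large one means ordering ATP labeled differently from my standards to see replacement. Either way, desalting gives lower bounds, and quick dissociation would send me to an equilibrium assay.

For turnover, I'll take the complete reaction's ADP slope from the aliquots, subtract the protein-only and ATP-only slopes, and divide by monomer concentration. Then I want phosphate release, a mock purification, and active-site mutants, all with separate baselines. I won't assume that a mutation or EDTA abolishes activity.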